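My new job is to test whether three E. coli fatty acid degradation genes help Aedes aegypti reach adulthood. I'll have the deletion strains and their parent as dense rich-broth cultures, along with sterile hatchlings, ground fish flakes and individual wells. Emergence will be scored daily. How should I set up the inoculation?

Whatever I add brings more than its intended activity. If an ingredient supplies what I've deliberately removed, the removal will barely register. In cell-free protein synthesis, omitting one kinase leaves a high background because other purified components carry its activity.

My ingredient is the bacterial biomass. At the customary 10⁸ CFU/mL, it probably provides metabolites that would otherwise have to be made from the flakes, and useful genes could look idle.

Since heavy dosing can hide this pathway, I'll test washed cells at about 10³ CFU/mL beside 10⁸, keeping food equal and verifying doses by plating. The parent must support development at the lower dose. I'll credit lost adults to metabolism only if counts from water and fourth instars show that the mutant multiplies and colonises as its parent does.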